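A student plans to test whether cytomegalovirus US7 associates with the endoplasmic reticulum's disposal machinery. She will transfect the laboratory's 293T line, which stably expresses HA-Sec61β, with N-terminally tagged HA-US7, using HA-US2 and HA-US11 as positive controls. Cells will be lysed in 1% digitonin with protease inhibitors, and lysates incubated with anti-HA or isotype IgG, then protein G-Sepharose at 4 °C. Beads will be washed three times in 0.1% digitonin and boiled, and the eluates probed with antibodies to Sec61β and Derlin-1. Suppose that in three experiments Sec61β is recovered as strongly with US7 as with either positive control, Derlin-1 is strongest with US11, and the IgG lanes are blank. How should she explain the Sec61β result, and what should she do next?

I start by listing what the anti-HA antibody can bind in this lysate. It will capture HA-US7, HA-US2 or HA-US11, but the cells also make HA-Sec61β, which carries the same epitope. The beads will therefore collect Sec61β directly in every anti-HA sample, whether or not any viral protein touches it.

Is that enough to explain the result? Direct capture is generally much more efficient than co-precipitation through a detergent-solubilised complex, so I expect it to dominate. Similar recovery with all three viral proteins is just what it predicts. The blank IgG lanes only exclude nonspecific sticking, and the positive controls share the same flaw.

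I also wonder about Derlin-1. Its stronger recovery with US11 fits their known association, but captured HA-Sec61β could bring down neighbouring membrane proteins in digitonin. A weaker band with US7 is therefore uninterpretable without a baseline from cells lacking any viral protein.

She should explain the Sec61β band as most likely direct immunoprecipitation of HA-Sec61β, which gives no evidence for or against association with US7. Anti-HA precipitation from the same line transfected with empty vector should confirm this by recovering a similar band. She should then repeat the experiment in parental 293T cells and probe for endogenous Sec61β, or move the viral proteins to another tag such as FLAG. Either version needs an empty-vector control and an unrelated, similarly tagged ER membrane protein to show that any association is specific.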